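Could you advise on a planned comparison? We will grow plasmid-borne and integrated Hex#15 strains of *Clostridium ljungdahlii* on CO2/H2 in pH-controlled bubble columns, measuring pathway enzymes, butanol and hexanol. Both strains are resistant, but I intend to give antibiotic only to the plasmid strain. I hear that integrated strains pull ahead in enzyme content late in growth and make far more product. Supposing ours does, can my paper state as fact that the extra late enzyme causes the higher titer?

A quick write-up would present a likely cause as a proven one, and would credit integration with a gap that partly reflects unequal treatment. Late enzyme abundance is the probable explanation, but the burden of the plasmid could depress expression and titer separately. Why expression falls in the plasmid strain is unknown.

Fix the antibiotic first. In fermenters, expect the integrated strain to lead more than tenfold when only its rival is dosed, but about five- to eightfold when both are. Early enzyme totals can be alike and then separate nearly threefold, although antibiotic, growth state and harvest time may contribute to that too. These expectations apply to one integration site, so check them if yours differs.

1. Run a pilot in the columns, tracking optical density, pH and products to find each strain's plateau.
2. Grow three cultures per strain side by side, with the same antibiotic exposure, gas supply and pH regime.
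3. Withdraw 15–50 mL in early exponential phase and again as each strain reaches stationary phase. Take the larger volumes from thin cultures.
4. Chill the samples and centrifuge at 4,000 × g for 10 minutes at 4 °C. Freeze pellets at −80 °C and retain supernatants for alcohol analysis.
5. Measure each enzyme against peptide standards, in nanograms per microgram of soluble protein. Report pathway and operon sums beside a native enzyme, whose level may also move.
6. Calculate late divided by early abundance. Where this is clearly under one, test for plasmid loss or deletions, without disqualifying the strain.
7. Measure titers after production flattens, and use them to name the better strain.

If the outcome is as you suppose, report the enzyme and titer differences as findings. Describe late enzyme abundance as the likely reason for the production gap, and mention plasmid burden as a possible independent cause.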